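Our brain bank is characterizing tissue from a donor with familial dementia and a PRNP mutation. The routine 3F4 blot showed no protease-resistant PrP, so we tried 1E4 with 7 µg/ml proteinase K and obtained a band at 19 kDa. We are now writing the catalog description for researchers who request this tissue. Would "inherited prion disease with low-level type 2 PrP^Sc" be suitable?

That description would advertise a resistant type 2 core that this tissue may not contain. Under such light digestion, 1E4 can show 19 kDa from mostly protease-sensitive abnormal PrP, from type 1, and faintly from non-CJD brain on overexposed film. List the band and assay conditions, with the type undetermined.

Next, expose equal aliquots to 0, 5, 10, 25, 50 and 100 µg/ml enzyme (one hour, 37 °C), and probe with each antibody. Include type 1, type 2 and non-CJD controls throughout. A type requires a band persisting above 25 µg/ml, at doses where those controls give 21 kDa, 19 kDa and nothing.

If your signal dies away around 25 µg/ml while 3F4 stays negative, leave it untyped and consider protease-sensitive PrP^Sc. Follow up against non-CJD tissue using immunohistochemistry, thermolysin histoblotting, or phosphotungstate enrichment with and without proteinase K. That confirmation matters because this pattern is known from just one inherited case. A ladder of five bands with 1E4 would instead resemble variably protease-sensitive prionopathy.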